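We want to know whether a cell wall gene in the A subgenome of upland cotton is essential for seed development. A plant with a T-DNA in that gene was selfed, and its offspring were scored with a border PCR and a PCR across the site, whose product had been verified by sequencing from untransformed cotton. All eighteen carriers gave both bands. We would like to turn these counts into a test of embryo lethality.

Begin with what generates the bands. Disomic selfing gives genotypes in a 1:2:1 ratio, so a carrier is hemizygous with probability 2/3 and homozygous with probability 1/3.

A hemizygote gives both bands. A homozygote's target is too long to amplify, but without that competitor the primers may copy a same-sized D-subgenome homeolog. Call the probability of this f. If all genotypes survive:

P(two bands | carrier) = 2/3 + f/3.

P(all n carriers show two bands) = ((2 + f)/3)^n.

For eighteen carriers, this is about 0.07% when f = 0 and 100% when f = 1. The lethality test therefore depends on f, which untransformed DNA cannot measure because it contains the competing target.

So sequence the spanning product from the carriers, and read the positions distinguishing A from D. Consistent D bases indicate a probable living homozygote. Confirm it with more selective primers, which should amplify from its hemizygous siblings but fail on it.

If every read matches A, the deficit stands. Suspect an abnormal insertion, check both junctions, and test an independent allele before calling the gene essential, because an accompanying deletion or rearrangement could also explain it.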